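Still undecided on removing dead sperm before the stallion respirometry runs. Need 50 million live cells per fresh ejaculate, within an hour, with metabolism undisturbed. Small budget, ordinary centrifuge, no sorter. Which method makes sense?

I'd use single-layer centrifugation through an equine silica colloid, such as Androcoll-E or EquiPure. It takes about 40 minutes, and small tubes keep it affordable.

Extend the semen to 100 million per ml and layer 2 to 3 ml over 4 ml of room-temperature colloid in a 15 ml conical tube. Spin at 300 g for 20 minutes with the brake off, ideally in a swing-out rotor. Move the pellet to a clean tube, wash in respirometry medium at 300 to 500 g for 5 minutes, and resuspend. At 30% recovery you would have 60 to 90 million cells, but run two tubes until you know each stallion's yield.

Check viability afterwards and express oxygen consumption per million live cells. The method is gentle, but it favours motile, normal sperm, so the rates describe that selected population.

Iodixanol flotation is a less established option, so check yield and respiration first. Mix extended semen 1:1 with 60% stock, layer between 40% and 20% (2 ml each, two tubes), and spin at 1,000 g for 20 minutes. Collect and wash the 20%/30% interface, since dead sperm tend to sink through 30% and rest on the 40% cushion.

Glass wool filtration is a quicker, cheaper fallback, although packing is harder to standardise. Swim-up usually yields too few cells.

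If viability is already around 80% or better, or you want to represent the whole ejaculate, simply wash and correct for live count. That works best with intact-cell assays, because damaged sperm can still respire on added succinate.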